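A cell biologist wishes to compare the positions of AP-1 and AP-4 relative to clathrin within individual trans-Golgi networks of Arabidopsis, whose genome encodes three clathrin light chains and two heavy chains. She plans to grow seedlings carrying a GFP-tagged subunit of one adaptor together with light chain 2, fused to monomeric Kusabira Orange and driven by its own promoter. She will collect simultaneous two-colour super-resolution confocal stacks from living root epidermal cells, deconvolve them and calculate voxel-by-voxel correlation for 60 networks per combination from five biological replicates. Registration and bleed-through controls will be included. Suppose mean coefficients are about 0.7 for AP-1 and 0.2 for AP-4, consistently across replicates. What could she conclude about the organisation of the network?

Light chain 2 would misrepresent clathrin if it were excluded from a substantial class of coats. However, light chains bind a conserved region of the heavy chains, and each coat contains dozens of triskelia drawn from a shared pool, so even partial labelling should mark coats generally. The same reporter serves both comparisons, and the controls address misregistration and bleed-through. A reproducible difference of 0.7 versus 0.2 therefore reflects where the adaptors lie.

She could conclude that individual trans-Golgi networks contain spatially distinct subdomains. AP-1 occupies clathrin-rich zones, whereas AP-4 lies largely apart from clathrin, consistent with the two adaptors serving separate sorting routes.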